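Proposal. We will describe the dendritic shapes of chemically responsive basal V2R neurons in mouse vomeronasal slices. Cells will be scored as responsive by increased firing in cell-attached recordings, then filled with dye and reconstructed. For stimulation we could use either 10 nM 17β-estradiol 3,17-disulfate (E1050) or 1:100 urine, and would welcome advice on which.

Review. Choosing between a broad stimulus and a narrow one raises the question of signal size, since small responses conceal fractional changes. For measuring partial block in any convenient neuron, E1050's roughly 500 pA would justify screening for rare responders, as urine gives only 2–4 pA.

Here, however, the cells must be basal, and the steroid's responders are apical V1R neurons. No fraction of a current is needed either, and a few picoamperes can make these high-resistance cells fire. Urine contains ligands for basal neurons and activates about 40% of vomeronasal neurons overall. Use it at 1:100, score the firing, and fill the responders as proposed.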